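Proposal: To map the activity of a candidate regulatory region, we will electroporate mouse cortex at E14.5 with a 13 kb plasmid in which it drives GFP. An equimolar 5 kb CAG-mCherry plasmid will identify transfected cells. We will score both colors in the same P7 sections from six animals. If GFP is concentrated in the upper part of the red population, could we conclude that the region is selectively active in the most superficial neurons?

Review: Variation in embryo age would be the standard objection, but your two colors are compared within the same animal.

The harder issue is that the reference must be delivered exactly as the test is, although the two differ greatly in length. Short DNA outruns long DNA in a gel, and probably does so in tissue under electrical pulses. A difference in where molecules arrive can then pass for a difference in where they are active.

Your mCherry plasmid probably penetrates to older cells that have left the ventricular surface. The GFP construct would mostly enter cells still at that surface, whose later-born progeny settle on top. Even a region active in every neuron could therefore give your proposed result, and you would credit it with specificity it lacks.

At this stage, larger plasmids preferentially mark superficial neurons and smaller ones extend deeper, although dilution would suggest the opposite. Equal molarity does not remove the bias. To make the result interpretable, enlarge the mCherry reference to about 13 kb and check on an uncut gel that both preparations are similarly supercoiled. Add a control pairing that reference with 13 kb CAG-GFP, which should show no offset. Swap the fluorophores as well, because deeper cells are generally dimmer and a weak signal may vanish there first. Then compare soma distances from the pia within each brain, with animals as replicates, and claim selectivity only if the shift survives these controls.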